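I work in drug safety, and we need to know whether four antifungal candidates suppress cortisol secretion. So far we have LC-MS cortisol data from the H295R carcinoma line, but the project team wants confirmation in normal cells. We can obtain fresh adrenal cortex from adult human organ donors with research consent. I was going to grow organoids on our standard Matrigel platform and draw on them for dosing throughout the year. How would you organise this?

Run one short campaign per donor, using suspension cultures. Your standard platform risks wasting the tissue, because adult adrenocortical cells in Matrigel tend to become adherent and are mostly lost on splitting. Their organoids arise through self-assembly, which probably requires freedom to move. Even in suspension, useful expansion lasts only to about passage three, so one preparation will not supply a year of dosing.

First, make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS washes.

Next, treat minced cortex with collagenase I at 1,000 U/mL for 30 minutes at 37°C. Stop with 10% serum, strain at 70 µm and plate about 30,000 cells per well with no matrix.

Culture them in advanced DMEM/F-12 containing B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Supplement this with 200 ng/mL WNT3A, 500 ng/mL R-spondin1, 50 ng/mL each of EGF and FGF2, 25 ng/mL FGF7 and 100 ng/mL FGF10. Renew it every three days without discarding the floating clusters, which should form in the first week. Attachment suggests a faulty coating.

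At every split, calculate cells recovered divided by cells seeded. Use this to schedule that donor's passages and judge how many doses you can afford. Larger panels need more starting wells.

Before dosing, verify that ACTH increases cortisol and that cells are lipid-rich and largely positive for NR5A1 and CYP11B1, with little SULT2A1 and almost no CHGA. Then compare each candidate with vehicle within each donor, by passage three.

This mainly fasciculata-like model suits your cortisol question, but its value for aldosterone disorders is untested. Experience is also narrow and comes from normal tissue beside benign tumours, so check recovery from your first organ donor before committing the full panel.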